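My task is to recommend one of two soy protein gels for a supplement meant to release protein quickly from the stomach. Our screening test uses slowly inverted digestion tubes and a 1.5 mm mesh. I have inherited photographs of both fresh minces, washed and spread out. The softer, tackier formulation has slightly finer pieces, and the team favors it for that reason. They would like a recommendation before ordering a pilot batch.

I cannot rank them from these pictures. Tacky fragments may clump during inversion, so the finer mince could pass later, and washed, undigested pieces would never reveal that. I will photograph digests immediately in their own fluid, count whatever moves together as one object, and compare the share of area in objects above 1.5 mm. Dispersing afterward will show whether those objects were clumps. Because this comparison is unproven, I will check it against nitrogen passage from parallel tubes before recommending either, and note that the ranking applies to gentle mixing.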